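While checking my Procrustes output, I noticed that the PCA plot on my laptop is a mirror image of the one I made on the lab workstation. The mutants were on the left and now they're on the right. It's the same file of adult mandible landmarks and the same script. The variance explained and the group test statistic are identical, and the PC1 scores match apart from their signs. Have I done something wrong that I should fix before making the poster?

No, you've done nothing wrong, and both plots are correct. The sign of a principal component is arbitrary, so computers with different linear algebra libraries or software versions can return the same axis pointing in opposite directions. Identical variance explained, an identical test statistic and scores that differ only in sign are exactly what you'd expect.

For the poster, you only need to keep the figures consistent:

1. Choose whichever orientation reads best or matches your earlier figures. To flip it, multiply both the PC1 scores and the PC1 loadings by -1.
2. Make the scatterplot and any wireframes or warped mandibles from that same PCA result. Mixing panels from the two computers could put the mutant shape at the control end of the axis.
3. Save that result and use it for later edits, checking that any wording such as "mutants have higher PC1 scores" matches.

If you'd like the same orientation on every machine, add a line to the script that flips the scores and loadings whenever the mutant mean on PC1 is negative. It also helps to label the ends of the axis with the anatomical change they represent, which tells visitors more than the sign does. The flip needs no mention on the poster.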